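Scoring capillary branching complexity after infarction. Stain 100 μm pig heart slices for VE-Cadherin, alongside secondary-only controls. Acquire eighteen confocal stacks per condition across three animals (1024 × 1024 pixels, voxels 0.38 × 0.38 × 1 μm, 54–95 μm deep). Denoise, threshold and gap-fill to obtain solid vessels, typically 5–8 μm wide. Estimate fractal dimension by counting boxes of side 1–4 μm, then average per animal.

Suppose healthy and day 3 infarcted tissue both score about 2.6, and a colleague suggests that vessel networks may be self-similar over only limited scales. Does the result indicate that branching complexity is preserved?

A box-counting dimension describes how the number of occupied boxes changes over the box sizes used, so its meaning depends on which structures exist at those sizes. Here the boxes are 1–4 μm across, while the filled vessels are 5–8 μm wide. Neighbouring capillaries and successive branch points are typically separated by tens of micrometres. Every box is therefore smaller than a single vessel's diameter and much smaller than the branching pattern.

The colleague's concern is reasonable, since a capillary bed has at most a limited self-similar range, and fitting beyond it biases the slope. In this case, though, the whole fitted range lies below any such window, so trimming it with cut-offs cannot help. Small boxes sample the solid interior of a tube, which scales with dimension 3, and its boundary, which scales with dimension 2. A slope near 2.6 is an unsurprising blend of the two, and unbranched cylinders of similar width could produce it.

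This effect is large enough to determine the result. Losing half the capillaries while keeping the same calibre would roughly halve the count at every box size. The log-log line would shift downward with almost no change in slope. The slope would respond more to vessel width, surface roughness, thresholding and gap-filling than to lost branches.

The matching scores therefore do not show that branching complexity is preserved. They mainly suggest similar local geometry in the segmented vessels. The existing stacks should be skeletonised and compared for branch points per tissue volume, length density, segment length and connectivity, with a check that gap-filling has not created false junctions. Box counting could be repeated on the skeletons from roughly 10 μm upward, but a depth of 54–95 μm leaves less than a decade of scale, making the direct branching measures more defensible.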